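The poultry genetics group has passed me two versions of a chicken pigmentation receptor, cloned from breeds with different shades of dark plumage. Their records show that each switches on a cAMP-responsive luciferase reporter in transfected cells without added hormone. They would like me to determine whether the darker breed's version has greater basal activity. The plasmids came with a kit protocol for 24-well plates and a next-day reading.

I'll bring the reading forward to about 9 hours after transfection. Left until tomorrow, both overexpressed receptors may max out the response, so that a severalfold difference looks like a tie. Each well gets 100 ng of receptor plasmid and 100 ng of reporter. My answer will be the ratio of their inductions over a same-time neutral control, provided an immunoblot shows matching receptor levels. The timing is borrowed from another system, so I'll read spare wells later to verify that both signals were still growing. If they weren't, I'll cut the time or dose.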